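A measurement made after cleanup describes only the survivors.

In brain imaging, analysts delete frames spoiled by head movement. Average motion calculated from the remaining frames omits the worst jolts, so a restless person can appear to have lain quite still. The amount deleted needs its own check.

In food microbiology, primers aimed at one bacterial gene also copy a related gene, which supplies most reads for some species. Rejecting those reads as off-target undercounts these species. The mechanisms differ, but both analysts throw away part of their answer.

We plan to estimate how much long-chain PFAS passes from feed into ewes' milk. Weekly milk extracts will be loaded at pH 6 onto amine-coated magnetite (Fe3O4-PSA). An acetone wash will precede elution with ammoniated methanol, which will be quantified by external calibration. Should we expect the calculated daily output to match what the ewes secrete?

This budget leaves one stream uncounted, and target in such a stream simply vanishes from the total. The acetone stands for the deleted frames or rejected reads. Output will be underestimated, making transfer from feed look slight.

As with the reads, the reject is worth measuring. Plain acetone elutes long-chain PFAS from these particles without base, unlike the organic wash on a weak anion-exchange cartridge. Ammoniated methanol afterwards probably recovers only the residue.

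1. Add labelled standards to the milk, and freeze out and filter the fat before loading.
2. Elute with 2 mL of acetone and 30 seconds of sonication.
3. Pack the acetone in polypropylene without PTFE liners.
4. Calculate output from that fraction, once spiked controls give corrected recoveries of 70–120%.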